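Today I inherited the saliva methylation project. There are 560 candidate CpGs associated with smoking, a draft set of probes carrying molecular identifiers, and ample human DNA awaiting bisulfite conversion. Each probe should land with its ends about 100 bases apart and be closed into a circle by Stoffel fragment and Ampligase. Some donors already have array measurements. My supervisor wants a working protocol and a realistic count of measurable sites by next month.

A rushed protocol would use plentiful dNTPs, produce a concentrated library and call that success, even if it consisted largely of empty circles. In this capture, more dNTP can mean fewer inserts. Km tells me about synthesis rate, but I need correct circles to win against empty and chimeric ones.

I can rule out exhausting the supply. Multiplying 30,000 genome copies by 560 targets and 100 bases gives about 2.8 fmol, whereas 25 µL at 5 nM contains 125 fmol.

1. I will revise the draft toward arms of about 28 nucleotides with low GC and few CpGs, replacing CpG-dense targets where I can.
2. I will combine 100 ng of converted DNA with 25 pM of each probe, denature, and hybridize for one hour at 54 °C and one at 50 °C.
3. Preheated mix will bring this to 25 µL with 50 nM dNTPs, 5 U Stoffel fragment, 1.25 U Ampligase, 0.5× Ampligase buffer, 1 mM NAD+ and 375 mM betaine.
4. The fill gets 16 hours at 50 °C. Shortening it or running it much hotter would probably cost me inserts.
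5. Because support is limited and other labs report mixed results, I will first try the entire panel at 5, 50 and 500 nM, at both 50 and 53 °C. The best concentration can move with temperature.
6. I will sequence these and sort reads into insert-containing, empty (under five bases between arms) and unrelated, also checking for arms from different probes. Of the conditions with high insert fractions, the one covering the most targets wins.
7. I will collapse reads by identifier and compare methylation with our arrays.

My supervisor should hear now that only around 280 sites may reach 20 reads, and some probes may never work. If every site is essential, I will propose multiplex amplicon sequencing.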